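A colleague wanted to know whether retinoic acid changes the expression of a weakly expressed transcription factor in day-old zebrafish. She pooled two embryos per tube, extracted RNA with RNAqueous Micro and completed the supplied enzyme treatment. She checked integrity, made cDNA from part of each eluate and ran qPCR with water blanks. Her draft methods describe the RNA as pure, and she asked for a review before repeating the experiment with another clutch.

Her purity claim is untested. The bundled DNase can leave genomic DNA that inflates expression estimates, and water blanks cannot reveal it. She should assay 2 ng of RNA without reverse transcription for a genomic reference-gene amplicon and a multicopy repeat, which catches residue the gene misses. A weak repeat signal alone indicates traces. If both amplify, she should digest again and retest, since some DNA can survive even that. For the next clutch, I recommend RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all DNA at this input. Support for that choice is narrow, so she should repeat both assays.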